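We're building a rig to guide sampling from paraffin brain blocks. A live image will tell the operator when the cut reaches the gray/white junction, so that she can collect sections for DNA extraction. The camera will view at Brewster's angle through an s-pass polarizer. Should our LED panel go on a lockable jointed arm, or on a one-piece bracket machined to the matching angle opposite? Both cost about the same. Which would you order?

Heating the wax would be the common objection to continuous lighting, but an LED panel radiates little heat toward the block.

What separates the options is that one makes a theoretical optimum permanent. That is safe only if the theory optimizes what you need. An angle that best singles out a surface reflection may show mostly how the surface was machined, and very little about the materials that meet there.

The bracket would hold you at just such an angle. Buried tissue would be suppressed, but your operator would see conspicuous blade tracks over barely distinguishable gray and white matter, probably because light mirrored by the wax overwhelms light from the brain. She could cut through the junction without recognizing it.

Order the arm, since the useful position lies slightly off Brewster's angle and has to be found by eye. Begin at about 57° from the normal, on a practice face showing both tissues. With camera and polarizer undisturbed, bring the panel up a few degrees and point it down at the block. Save images at several positions, and lock the joints where the junction is clearest and underlying tissue is still negligible. That upper limit matters for sampling, because with too much offset she could see white matter before the blade reaches it and collect too early. Some stripes will remain at the right setting.

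Finally, give her a reference image taken at the locked position and labeled from the anatomy. The brighter tissue can become the darker one as the lamp moves, so renew that image whenever the arm is adjusted.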